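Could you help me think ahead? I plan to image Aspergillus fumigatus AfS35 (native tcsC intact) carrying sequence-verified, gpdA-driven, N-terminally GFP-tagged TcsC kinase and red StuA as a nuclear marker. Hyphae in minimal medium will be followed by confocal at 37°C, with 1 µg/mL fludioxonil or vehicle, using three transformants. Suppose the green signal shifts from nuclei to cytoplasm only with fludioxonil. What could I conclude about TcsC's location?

Overlap with StuA identifies the starting compartment as the nucleus, and red signal that stays there while green leaves shows that the nuclei remain intact. The vehicle control covers time and illumination, while agreement among three transformants makes an integration-site effect unlikely.

One might wonder whether GFP has disabled TcsC, particularly as the native copy would keep the strain sensitive to fludioxonil either way. For that to mislead you about location, though, the tag would have to create a drug-dependent movement that TcsC does not normally make. A badly folded fusion would more likely aggregate, be degraded or stay put, and cleaved GFP would spread through both compartments under either treatment. Nuclear enrichment followed by departure only with a drug that acts through TcsC is hard to explain in those ways. The fusion could be responding with help from native TcsC, for example in mixed dimers, but it would then still be following its partner. Whether it can signal alone is a separate question that your localisation claim does not depend on.

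With StuA remaining nuclear, you can reasonably conclude that TcsC, as reported by the gpdA-driven GFP fusion, is concentrated in the nuclei of untreated hyphae and redistributes to the cytoplasm in response to fludioxonil.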